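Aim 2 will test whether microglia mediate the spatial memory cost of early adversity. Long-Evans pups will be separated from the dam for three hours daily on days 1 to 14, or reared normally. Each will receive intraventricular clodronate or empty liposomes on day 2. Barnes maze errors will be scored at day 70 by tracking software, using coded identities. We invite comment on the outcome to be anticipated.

Reviewers commonly ask about scorer bias, which automated tracking of coded animals takes care of. My concern is that the reference treatment is itself an intervention on the proposed mediator. In such designs, an insult that would be tolerated alone may become damaging in company with the control treatment. Removing the mediator then abolishes the damage, which looks exactly like the hoped-for rescue.

In this aim, the reference pups undergo anesthesia and brain injection, and their microglia take up lipid particles during the separation period. The applicants may well find excess errors confined to separated vehicle animals. But some or all of that excess could depend on the dosing, in which case they would exaggerate what separation does and how much microglia contribute to it.

Empty liposomes can change microglial morphology in day 2 rats. The support for this is modest, and a resulting memory deficit remains a hypothesis, but clodronate could be preventing an impairment that the experiment helped produce. I request that rearing be crossed with four treatments: no injection, saline, empty liposomes and clodronate liposomes. In additional pups, compare microglia about 24 hours after saline or empty liposomes, including the percentage of unbranched cells, and count a shift in either direction. For behavior, report interaction contrasts with confidence intervals for each sex. The stated prediction should be a comparable separation deficit in all three controls that diminishes with clodronate.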